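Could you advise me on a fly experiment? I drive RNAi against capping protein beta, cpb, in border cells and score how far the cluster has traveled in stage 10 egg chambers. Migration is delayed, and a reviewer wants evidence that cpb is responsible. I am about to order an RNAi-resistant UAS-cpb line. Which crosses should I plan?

Get a UAS-cpa line as well. Capping protein is an alpha-beta heterodimer whose subunits stabilize each other. Your RNAi spares cpa, but native Cpa may still be insufficient to support added Cpb, leaving a real phenotype looking off-target.

Build RNAi flies carrying a neutral transgene, resistant cpb, cpa, or cpb plus cpa, and include a non-targeting control. The double rescue is the cross you should not skip. Use one driver and equal numbers of UAS transgenes throughout. Drive cpa and the pair without RNAi too, since excess capping protein could itself alter movement.

With Cpa supplied, try several Cpb expression levels and choose the weakest that restores migration fully. Score at stage 10 against both RNAi and control flies, and see whether cpa RNAi gives a similar delay.

If only the double rescue succeeds, you can argue for a specific, partner-dependent effect. Cpb alone may prove sufficient, as this precaution has little direct testing across complexes. Comparing soluble and total Cpb with and without added Cpa will help you judge.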